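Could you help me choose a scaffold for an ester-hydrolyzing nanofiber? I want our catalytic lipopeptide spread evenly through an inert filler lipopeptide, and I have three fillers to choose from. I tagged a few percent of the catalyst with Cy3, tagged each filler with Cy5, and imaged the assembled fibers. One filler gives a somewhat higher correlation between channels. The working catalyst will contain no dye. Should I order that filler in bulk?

Hold the order until you have imaged every blend with Cy5 on the catalyst and Cy3 on the filler. Even sparse dyes can alter assembly, and the effect may differ among fillers, so using one color scheme throughout need not cancel it. Your lipopeptides may be insensitive, but that needs checking.

Plot per-fiber correlations separately for each scheme. If reversal reorders the fillers, or moves the means about as much as the fillers differ, the images cannot choose for you.

Make the purchase on dye-free evidence. Record circular dichroism of fully assembled blends at several ratios and one total concentration, then subtract the mole-fraction-weighted signals of the pure components. A remainder beyond replicate error suggests mixing. No remainder suggests segregation, provided the pure signals differ.

Next, dilute equimolar blends and pure fibers 100-fold into D2O, confirm that fibers survive, and follow each component's deuteration by mass spectrometry from minutes to days. Their masses must be distinguishable. Favor the filler whose exchange kinetics converge with the catalyst's and whose spectra also indicate mixing.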